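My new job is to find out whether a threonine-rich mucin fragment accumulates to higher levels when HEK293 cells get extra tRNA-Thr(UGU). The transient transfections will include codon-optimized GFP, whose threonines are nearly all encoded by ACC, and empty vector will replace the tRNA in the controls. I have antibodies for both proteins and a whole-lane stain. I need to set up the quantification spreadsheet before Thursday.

My instinct is a mucin/GFP column, since this tRNA matches ACA and the reporter hardly contains any. Yet in these cells it raises that GFP anyway, so I'd be dividing away some of any mucin gain, conceivably all of it.

I'll put the whole-lane stain under both bands instead and scale each protein to its own empty-vector level. Staining won't account for uneven transfection, which means averaging independent repeats. The spreadsheet gets one result column for mucin and another for GFP.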